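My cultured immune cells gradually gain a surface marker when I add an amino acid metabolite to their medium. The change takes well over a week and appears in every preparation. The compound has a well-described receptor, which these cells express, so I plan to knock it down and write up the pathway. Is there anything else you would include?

First block the enzyme that metabolizes your compound, and see whether its downstream product restores the response. Over a week, cells can make the real signal themselves, which receptor knockdown would not reveal.

Treat blocked and unblocked cells with vehicle, compound or equimolar product, and verify that product formation drops. If only the product still works under the block, investigate its signaling. Kynurenine, for instance, probably raises macrophage CD206 by becoming quinolinate, with NMDA receptor/Foxo1/PPARγ signaling as the proposed route. If your compound remains active, favor direct action or another branch.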